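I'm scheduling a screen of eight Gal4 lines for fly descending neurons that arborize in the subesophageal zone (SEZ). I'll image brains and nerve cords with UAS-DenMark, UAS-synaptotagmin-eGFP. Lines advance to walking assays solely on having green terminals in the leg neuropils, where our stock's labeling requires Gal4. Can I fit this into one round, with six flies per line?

Repeating a measurement with one shared reporter raises a question, because anything it does while nominally off gets repeated too, and looks like a dependable finding. This reporter can put aberrant green staining in the SEZ with unrelated drivers, probably independently of Gal4. Someone claiming local output there would need reporter-only brains, however many flies agreed.

For that staining to cause a wrong decision, though, SEZ puncta have to enter the score. Yours is taken entirely in the leg neuropils of the nerve cord. Even a bright false patch in every brain couldn't move a line onto your list or off it.

So schedule the single round. Six flies per line is reasonable for a present-or-absent screen. Keep the nerve cords intact, image all three pairs of leg neuropils, and advance the lines with consistent terminals there.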